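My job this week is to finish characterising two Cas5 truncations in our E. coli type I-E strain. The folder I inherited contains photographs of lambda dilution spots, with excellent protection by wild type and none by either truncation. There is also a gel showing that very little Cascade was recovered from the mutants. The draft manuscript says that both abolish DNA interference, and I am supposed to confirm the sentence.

What would a barely working complex look like? Possibly just like this. Lambda gets many infection cycles to overcome it, and a complex that purifies badly may still act inside cells. I need transformation counts, where establishment is decided cell by cell.

I'll prepare a compatible empty vector, a protospacer version with a functional PAM, and a matching first-position seed mutant. Induction, with 1 mM each of IPTG and arabinose, must precede making cells competent. Both truncations, wild type and no-spacer cells get three independent batches, with about 10 ng of each plasmid electroporated separately and selected for.

Using colonies per microgram, I'll take I = log10(empty / target) per batch and subtract the no-spacer value. Wild type should be near 2, and the seed mutant should always resemble empty vector.

Any repeatable, target-specific reduction means rewriting the sentence. I'll write "undetectable" only if the confidence interval includes zero and excludes roughly 0.5, my working margin, and I'll repeat unclear cases. Evidence that this assay is more sensitive is sparse, so I'll also test a known weak mutant both ways.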